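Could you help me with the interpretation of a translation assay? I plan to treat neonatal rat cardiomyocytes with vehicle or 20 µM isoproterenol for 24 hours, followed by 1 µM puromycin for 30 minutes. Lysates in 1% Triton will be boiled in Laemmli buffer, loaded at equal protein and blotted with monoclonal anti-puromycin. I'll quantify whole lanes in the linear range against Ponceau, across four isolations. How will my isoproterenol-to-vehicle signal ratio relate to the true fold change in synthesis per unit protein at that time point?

Let's start with what makes a lane dark. The ribosome attaches puromycin covalently to a growing chain, and the antibody detects that tag. At 1 µM for 30 minutes we sample ongoing elongation without shutting it down, so the signal should scale with translation. Equal loading and Ponceau then express it per unit protein, even if isoproterenol has enlarged the cells.

What would we see if nothing were being synthesized? Free puromycin could associate with old proteins, but it has no ready route to covalent attachment, and boiling in SDS followed by electrophoresis removes it. The antibody could recognize a few unlabelled proteins, but we would expect faint, discrete bands rather than the broad smear of nascent chains. Even if background made up a tenth of the vehicle signal, a true 1.5-fold rise would read as 1.45. It would need to rival the smear to mislead us badly, which is unlikely. A lane without puromycin would show its size.

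Could we be hiding signal? Triton leaves some myofibrillar protein insoluble, so if we clear the lysate, we measure the soluble fraction. However, truncated puromycin-tagged chains should largely be extracted, and treatment would have to shift extraction substantially to distort the ratio.

So we expect the isoproterenol-to-vehicle ratio to approximate the true fold change in synthesis per unit extracted protein during that final half hour, with at most slight compression toward one. The increase per cell will be larger if the cells have gained protein.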